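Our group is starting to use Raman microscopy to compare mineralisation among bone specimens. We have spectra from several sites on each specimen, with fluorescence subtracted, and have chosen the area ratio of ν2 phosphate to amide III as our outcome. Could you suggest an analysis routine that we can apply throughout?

A quick integration would overstate mineralisation, particularly where there is least mineral, and could shrink real differences between specimens. The low side of ν2 carries a shoulder from the organic matrix, peaking around 393 cm⁻¹ and extending over roughly 380–410 cm⁻¹. Placing a baseline point there errs the other way by discarding phosphate. Your routine should therefore separate the two by curve fitting.

Work on 375–500 cm⁻¹. Where background persists, subtract a straight line between about 370–378 and 495–505 cm⁻¹, which avoids both the shoulder and a second matrix band at 520–545 cm⁻¹.

Next, describe your mean spectrum with five Gaussians, none allowed to go negative. One is organic, with its centre bounded at 388–397 cm⁻¹. The remaining four are phosphate, seeded near 420, 430, 450 and 460 cm⁻¹, with width limits that keep them from taking over the shoulder. Tune these suggestions as needed, then fit the individual spectra with positions and widths held near the resulting values.

Add up the four phosphate areas alone, each being 1.0645 × height × full width at half maximum, and divide by amide III. Only their sum is meaningful.

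Trust the result when the residual is flat across the shoulder, the sum survives changes of seed, and the organic area rises and falls with amide III. For spectra too noisy to fit, use the 410–460 cm⁻¹ integral on that baseline, reporting that it still includes matrix. Log the ν1 width as well, because poorer crystallinity raises relative ν2 area, which matters against highly crystalline standards.

Validation is limited, with no calibration against independent mineral content, so test your own material if possible. Bone deproteinised in sodium hypochlorite should fit without the fifth curve. Bone demineralised in EDTA reveals the shoulder's shape and, once scaled by amide III, how much matrix remains beneath the phosphate.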